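Dear colleague,

X-ray scattering is meant to measure the repeating spacings inside tissue. Yet in muscle embedded in the resin Technovit 9100, the filament lattice gives spacings smaller than it had in life, and collagen's signal can disappear for reasons unknown. It takes an unprocessed piece to show how much has changed.

A treatment intended to hold a structure still can thus alter the dimension being measured. Keep that in mind as we turn to your proposal.

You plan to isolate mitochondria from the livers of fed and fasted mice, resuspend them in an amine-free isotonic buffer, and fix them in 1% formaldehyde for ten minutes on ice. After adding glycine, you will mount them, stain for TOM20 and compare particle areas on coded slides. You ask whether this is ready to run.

Your sizes, too, would all come from treated material. Fixation corresponds to the embedding, and particle area to the lattice spacing. But your particles are free to collide while they react, so I would expect any error to run upwards. Two joined mitochondria could pass for one enlarged by fasting.

My grounds are that formaldehyde clumps suspended synaptosomes, which are isolated nerve terminals, even when used briefly, cold and with glycine. It probably cannot be fully quenched. The crosslinker EGS adds no visible clumping to them, though its use with mitochondria is untested.

So run a pilot first, with unfixed, formaldehyde and EGS aliquots. Give the last 2–2.5 mM EGS for ten minutes, then 50 mM glycine for thirty minutes at 4°C. Leave equal loadings on polylysine glass for an hour without spinning, and see whether they attach. A suitable fixative should match the unfixed size distribution in brightfield. Since even unfixed particles may stick together, keep pelleting and waiting to a minimum, and mix two separately dyed aliquots before processing to see whether any object carries both colours.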